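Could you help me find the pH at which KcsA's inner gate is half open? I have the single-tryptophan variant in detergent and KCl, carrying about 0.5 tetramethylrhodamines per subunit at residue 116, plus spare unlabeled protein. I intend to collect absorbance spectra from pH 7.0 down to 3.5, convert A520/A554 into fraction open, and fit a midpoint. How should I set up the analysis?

First establish which end of your titration is open, using fluorescence anisotropy. Label the spare protein at 0.05 dyes per subunit and measure both preparations across the pH series. Transfer between neighboring dyes, called homo-FRET, depolarizes the heavily labeled sample, and this extra depolarization fades as the gate opens. Verify a steady lifetime, since shortening would also increase anisotropy.

In your construct, the 520 nm shoulder from stacked dyes strengthens as acid separates the sites. Assigning the dimer-rich plateau to the closed gate would turn your curve upside down.

Why would separation favor stacking? Possibly the closed bundle holds the dyes misaligned and loosening frees them, or opening may give them a more favorable position or charge environment. Neither explanation is settled, and your plan is the same under both.

You can still fit blank-corrected A520/A554 as a state marker, but in KCl its midpoint falls a few tenths of a pH unit below that of gating. Report that number as the ratio's apparent midpoint, and follow the separation itself with the anisotropy titration.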